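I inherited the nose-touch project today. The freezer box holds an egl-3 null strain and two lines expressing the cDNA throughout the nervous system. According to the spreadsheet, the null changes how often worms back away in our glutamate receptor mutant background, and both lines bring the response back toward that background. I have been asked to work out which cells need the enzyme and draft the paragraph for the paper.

My first impulse is to try narrower neuronal promoters and name whichever works. But that would only tell me where added enzyme is enough. EGL-3 goes through the secretory pathway and might process a precursor released by some other cell. With insulin-dependent dauers, even gut expression can do as much as neuronal expression or more, although the key substrates appear neuronal.

I can't assume that for touch. The dauer evidence stands largely alone, other labs see rescue confined to particular neurons, and nobody knows why they differ. I'll have to check directly.

That means lines for candidate neurons, unrelated neurons, intestine and muscle, each scored with its non-transgenic siblings. I'll take response frequencies for the double mutant (M), transgenics (T) and receptor mutant alone (B), and compute (M − T)/(M − B). I also need expression measurements, or I could end up ranking promoter strength.

The paragraph really hangs on cell-specific deletion of native egl-3, so I'll start those strains first and follow with single-copy rescue. Until deletion reproduces the phenotype, my draft will say only that neuronal expression is sufficient.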